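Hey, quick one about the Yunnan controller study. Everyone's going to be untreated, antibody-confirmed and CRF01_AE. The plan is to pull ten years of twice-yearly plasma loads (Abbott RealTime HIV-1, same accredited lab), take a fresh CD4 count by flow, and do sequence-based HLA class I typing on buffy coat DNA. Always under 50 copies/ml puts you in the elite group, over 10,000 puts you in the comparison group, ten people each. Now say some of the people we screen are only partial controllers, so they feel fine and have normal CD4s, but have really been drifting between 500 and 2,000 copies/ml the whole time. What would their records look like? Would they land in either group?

I'm picturing a virion in blood drawn from someone at 500 copies/ml. It sits in an EDTA tube for a few hours, gets separated with the plasma and perhaps frozen, and its RNA stays sheltered inside the particle until lysis. Could enough decay to make this person look elite? I'd need over 90% lost at all twenty or so visits, and ordinary handling costs far less.

Next its RNA meets the primers and probe, so I wonder whether CRF01_AE could be under-read. Abbott RealTime targets a conserved integrase region, tolerates mismatches and quantifies this subtype well. A persistent ten- to fortyfold underestimate would require an unusual variant. Normal measurement scatter, roughly twofold at most, also falls well short of the fivefold rise needed to take 2,000 past 10,000.

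So I'd expect about twenty detectable, quantified results in the hundreds to low thousands, roughly 2.7–3.3 log copies/ml, with occasional readings a little outside that band. Feeling well, having normal CD4 counts or carrying a protective HLA allele wouldn't alter their assignment, because your groups are defined by viral load. They would be recognisable as viraemic controllers and would land in neither group.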